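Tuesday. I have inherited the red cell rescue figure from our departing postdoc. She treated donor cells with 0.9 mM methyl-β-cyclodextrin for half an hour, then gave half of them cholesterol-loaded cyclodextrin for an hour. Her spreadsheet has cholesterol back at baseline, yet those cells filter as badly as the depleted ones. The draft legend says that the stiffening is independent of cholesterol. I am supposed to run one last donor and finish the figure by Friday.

That legend assumes the membrane was put back as it was, but an extract only tells me how much cholesterol is there. The total can recover, along with the central domains, while the cholesterol-rich domains on the curved edge stay lost. Her assay would pass those cells, so I need to see them alive.

Her refrigerated leftovers are useless, because cold storage removes domains. I'll prepare all three conditions from a fresh draw, stain in suspension with the cholesterol probe mCherry-D4 at 0.55 µM for 25 minutes at 20 °C, and wash gently. After four minutes attaching to poly-L-lysine and four spreading in fresh medium, they go straight under the confocal.

I'll tally edge and centre domains on each face, since brightness can persist without domains. To call this a full add-back, I need content, counts and the edge share of domains all within limits that I set in advance from untreated replicates.

If the edges stay bare, the legend will say so and leave cholesterol's role open. I won't claim that missing domains cause the stiffness, since that remains unproven.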